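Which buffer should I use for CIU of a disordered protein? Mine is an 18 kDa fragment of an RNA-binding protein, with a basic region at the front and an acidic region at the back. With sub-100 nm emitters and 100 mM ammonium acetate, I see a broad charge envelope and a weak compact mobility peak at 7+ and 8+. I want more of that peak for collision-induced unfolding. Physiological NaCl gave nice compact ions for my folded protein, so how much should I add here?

Add none, and drop to about 20 mM ammonium acetate. Your basic and acidic regions can attract each other, compacting the chain. Salt screens that attraction, so the protein expands in solution and yields extended ions at higher charge. Sodium adducts barely affect the cross section within a charge state and will not make up for this. Physiological NaCl could remove most of your compact signal.

Rank candidates by ionic strength, I = ½Σcᵢzᵢ², where c and z are each ion's concentration and charge. Volatile ions count, so your present buffer is already at 100 mM. Stay with one buffer chemistry, since Tris and phosphate have effects of their own.

Run replicates of both concentrations with matching emitters and gentle source settings. Weight each charge state's area-normalised cross section distribution by its intensity share, sum them, and compare compact fractions. Then pick an intense, low-charge precursor with compact mobility.

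The evidence covers one disordered protein and no unfolding curves. As a check, run a folded protein of similar mass, which should not expand with salt.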